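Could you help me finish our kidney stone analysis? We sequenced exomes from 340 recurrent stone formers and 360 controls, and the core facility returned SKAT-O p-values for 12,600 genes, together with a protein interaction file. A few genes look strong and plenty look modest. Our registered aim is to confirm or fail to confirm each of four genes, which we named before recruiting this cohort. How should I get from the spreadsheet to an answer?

Use ordinary replication tests. If you were searching these weak exome-wide results for new interacting genes, I would suggest HotNet2, heating genes with FDR below 0.5, or the top 20 if fewer passed, because strict cutoffs discard useful candidates. But your four genes were fixed beforehand, so there is no shortlist to choose.

Unless your registration specifies otherwise, compare each p-value with 0.05/4 = 0.0125. Report all four with carrier counts, effect directions and confidence intervals, remembering that nonsignificance doesn't exclude an effect. You can leave the interaction file aside.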